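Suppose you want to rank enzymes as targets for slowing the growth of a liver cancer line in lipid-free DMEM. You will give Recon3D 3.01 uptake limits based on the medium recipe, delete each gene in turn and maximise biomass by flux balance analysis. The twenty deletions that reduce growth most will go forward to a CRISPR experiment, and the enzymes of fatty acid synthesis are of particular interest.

**1. Why would default settings mislead the ranking?**

A triglyceride sink runs as a source, so every deletion is scored with lipid available that the cells will never receive. Genes for making fatty acids can therefore look dispensable.

**2. Why is closing sinks and demands not enough?**

Growth drops to zero before any gene is deleted. Biomass needs the generic acyl groups Rtotal, Rtotal2 and Rtotal3, which the model cannot build from its real acyl-CoAs.

**3. What should precede the deletions?**

Close sinks, demands and all uptake other than medium components and oxygen. Add this reaction, whose equal proportions are an assumption:

1 stearoyl-CoA + 1 palmitoyl-CoA + 1 oleoyl-CoA + 1 octadecadienoyl-CoA ↔ 4 Rtotal-CoA

Link the three Rtotal forms with reversible reactions. Verify that every donor can be made, since a single blocked donor disables the pool. Confirm growth on the medium, and no ATP or carbon production with all uptake closed. Then run the deletions on this repaired model and choose the twenty genes from its ranking.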